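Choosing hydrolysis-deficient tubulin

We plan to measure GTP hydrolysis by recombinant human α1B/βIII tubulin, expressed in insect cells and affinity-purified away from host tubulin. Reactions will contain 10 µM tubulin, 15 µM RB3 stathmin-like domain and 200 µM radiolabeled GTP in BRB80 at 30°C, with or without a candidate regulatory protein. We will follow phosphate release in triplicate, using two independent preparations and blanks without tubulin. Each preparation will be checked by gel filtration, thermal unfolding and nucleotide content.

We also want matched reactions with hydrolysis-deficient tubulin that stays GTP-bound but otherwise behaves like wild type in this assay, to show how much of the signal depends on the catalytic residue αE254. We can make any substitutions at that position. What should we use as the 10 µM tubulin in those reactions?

With 15 µM RB3 and 10 µM tubulin, you have three times the RB3 needed to put everything into complexes of two heterodimers. Within each complex, α-tubulin from one dimer sits against the exchangeable GTP on the β subunit of the other, which is where E254 can act. Your mutant therefore needs to lose catalysis while preserving that curved assembly.

The usual objection to E254A is that it nucleates very readily and makes unusually stable microtubules, whose lattice may not faithfully mimic the wild-type GTP state. With free tubulin at 10 µM, that could leave you comparing polymer against soluble protein. Here, RB3 holds the dimers in a curved arrangement and caps the α end, so I expect little polymer, and differences in lattice geometry give you no reason to choose another residue.

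E254Q looks more conservative, but an amide of the same length could still help position the attacking water, making residual activity hard to interpret. E254D keeps the carboxylate and is likely to slow hydrolysis without abolishing it. E254N is a reasonable inactive candidate, but has no clear advantage in this complex. Alanine removes the functional group outright, and the loss of charge is shared by both amides anyway.

Contaminating insect tubulin could supply a working glutamate to a mixed complex, but your purification addresses that. Your unfolding, gel filtration and nucleotide checks should likewise catch a damaged or wrongly loaded preparation. What checks on tubulin alone cannot establish is whether the substitution alters its association with RB3 or the candidate regulator. Weaker binding could lower the signal and be mistaken for a direct requirement for E254 in catalysis.

I would use α1B E254A with wild-type βIII for the entire 10 µM, prepared exactly like your wild type. Run one of the gel filtration comparisons with RB3, with and without the regulator, after incubation at 30°C, to confirm that mutant and wild type form the same soluble species. I am confident this substitution removes the contribution of E254, and fairly confident that it will otherwise be well matched.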